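The two excitation peaks of pHluorin2, a fluorescent protein used to report bacterial membrane damage, can vanish in acidic, lactate-rich culture supernatant. The mechanism is unknown, but neutralising the supernatant beforehand can preserve them. More generally, a procedure that works in clean buffer may fail amid the other contents of a real sample.

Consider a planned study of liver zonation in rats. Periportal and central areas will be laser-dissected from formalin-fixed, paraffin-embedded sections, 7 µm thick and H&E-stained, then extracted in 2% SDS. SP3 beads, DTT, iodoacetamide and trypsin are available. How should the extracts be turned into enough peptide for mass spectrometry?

Like the supernatant, this extract contains more than its target, since the dyes come too. No common mechanism is implied, and here the remedy is removal rather than neutralisation. In H&E-stained human brain, reduction and alkylation in the lysate can sacrifice up to 80% of the peptides, with eosin the probable cause. Rat liver may well behave similarly, leaving the smallest zones unmeasurable.

The proteins should therefore be cleaned first. Bind them to 200 µg of beads in about 70% acetonitrile, and wash twice with 70% ethanol and once with acetonitrile. Resuspend in ammonium bicarbonate before applying 10 mM DTT, 20 mM iodoacetamide and trypsin in turn. Pilot both orders on equal areas of stained and unstained liver. With clean-up first, the ratio of their peptide yields should approach one.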